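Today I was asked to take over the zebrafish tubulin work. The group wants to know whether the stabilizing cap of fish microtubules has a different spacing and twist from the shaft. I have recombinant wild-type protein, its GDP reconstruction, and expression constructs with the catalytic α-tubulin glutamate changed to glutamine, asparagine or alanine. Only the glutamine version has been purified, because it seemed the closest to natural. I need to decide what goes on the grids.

I cannot choose by chemical similarity. In human tubulin, pure αE254Q (Q) holds GTP and binds EB3 evenly, yet it grows too fast, nucleates too easily, curves, and gives about half the best mimic's expansion. The asparagine mutant (N) is slow and binds EB3 in segments, while the alanine mutant hypernucleates. Small faults probably accumulate when every subunit shares them. I therefore need to purify N and use Q as the minority partner.

My first reaction will contain 8 µM N and 2 µM Q with 1 mM GTP. That recipe belongs to human α1B/βIII, so I must find the fish ratio myself.

I will image seeded growth with about 40 nM fluorescent EB3 at one total tubulin concentration, stepping finely through 5–30% Q. Pure Q, pure N and wild type of the same isotypes will be my controls. Speed is nonlinear in the Q fraction f, so I will fit v = v0 + A(1 − exp(−f/f0)) and find where it reaches the wild-type plus-end speed. That blend must also grow straight and decorate uniformly. Next I will vary total concentration C, fit v = (8 nm/13)(kon·C − koff), and compare kon with my own wild type.

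Matching speed proves little when I selected for it. For independent evidence, I will compare nucleation by turbidity, using the slope of 1/t10 against concentration, where t10 is the time to 10% of maximum. I will also check persistence length and look for mainly 13 protofilaments without glycerol. Mass spectrometry of pellets, calibrated with known mixtures, will tell me what was incorporated.

Only then will I calculate rise and twist from unsymmetrized maps of bare, 13-protofilament mixed microtubules, since EB3 alters both quantities. My report will say that these describe a mimic, with no high-resolution native cap available to confirm them.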